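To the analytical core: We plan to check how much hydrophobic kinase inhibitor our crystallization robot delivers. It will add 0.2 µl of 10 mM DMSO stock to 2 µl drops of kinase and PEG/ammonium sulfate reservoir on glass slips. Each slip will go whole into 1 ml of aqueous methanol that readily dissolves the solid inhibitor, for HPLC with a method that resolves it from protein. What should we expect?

Protein absorbance won't inflate the reading, since your method separates the two. You are, though, moving a water-shy compound from a good solvent into a poor one, and such compounds often come out of solution as their solvent is diluted. At about 0.9 mM in PEG and salt, yours may well do so.

That matters when the outcome depends on the state of the drop. In co-crystallization, heavy precipitation can prevent growth, and replacing DMSO with a Cremophor EL, ethanol and PEG 400 vehicle can restore it. Your measurement counts everything on the slip, and any precipitated inhibitor redissolves before injection.

Use the DMSO stock as planned. An accurate robot should give 2 nmol per drop, or about 2 µM in the extract.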